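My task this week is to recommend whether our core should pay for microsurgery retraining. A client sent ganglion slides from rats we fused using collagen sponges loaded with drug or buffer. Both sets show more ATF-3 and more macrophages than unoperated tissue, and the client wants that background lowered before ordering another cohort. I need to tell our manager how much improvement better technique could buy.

Even the buffer rats got collagen, which can attract macrophages into neighboring ganglia and nerves, apparently without contact. I cannot blame our surgeons on the strength of ATF-3, because operating without a sponge can elevate it just as far with fewer macrophages following.

Since this effect is thinly documented, I will request matched operations with and without our buffer sponge, then compare ED1-positive cells per area at one week. Sponge minus no sponge is the implant's share. No sponge minus unoperated is the share I can reasonably hope retraining will shrink.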